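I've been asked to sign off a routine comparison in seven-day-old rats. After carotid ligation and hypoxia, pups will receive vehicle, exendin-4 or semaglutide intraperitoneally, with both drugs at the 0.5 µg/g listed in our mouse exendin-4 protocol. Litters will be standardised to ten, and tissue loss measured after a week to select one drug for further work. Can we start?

What bothers me is that a number chosen for one candidate has been handed to its rival. Different agents have different useful ranges, so the winner might simply be whichever the number suits. I remember that two DNA constructs can tie when injected into the cytoplasm of medaka fish eggs, as is customary, although one makes far more protein when both go into the yolk.

Our fixed dose could bury a good candidate too, and I have a specific reason to fear for semaglutide. In injured mouse pups, 0.5 µg/g can bring on hypoglycaemia quickly, sustain it for at least a day and raise mortality, while exendin-4 protects without it. The low glucose probably hides semaglutide's benefit. For rats this is only a suspicion, but we could drop the drug for the wrong reason.

I want a pilot first, in injured rats, since healthy ones might tolerate more. I'll read blood glucose in all three groups before dosing, then at 30 minutes, 2 hours and 24 hours, and tally deaths. If it falls, I'll give oral glucose from 2 mg/g, confirm correction, and retest semaglutide with that support at single doses of 0.1 and 0.25 µg/g, treating these mouse amounts as starting points.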